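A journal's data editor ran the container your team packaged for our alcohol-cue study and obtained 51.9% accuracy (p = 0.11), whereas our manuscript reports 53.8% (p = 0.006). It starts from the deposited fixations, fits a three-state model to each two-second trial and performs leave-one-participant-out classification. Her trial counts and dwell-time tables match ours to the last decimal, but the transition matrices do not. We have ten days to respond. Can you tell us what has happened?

The likeliest explanation is that the container does not fully control the random initialisation of the HMMs. Matching counts and dwell times, with different transition matrices, point to the fitting step, although I cannot confirm the cause without reruns. A two-second trial holds roughly six to eight fixations, while a three-state Gaussian model has about 20 parameters, so different starts can give very different fits. That can decide significance even after averaging over many trials, and a permutation test cannot reveal it because it holds the fits fixed. Arbitrary state ordering may also be scrambling the classifier's features.

First, get her logs and run the same image twice on one machine. Different results implicate seeding or parallel execution. If they agree, compare the image, library versions, thread counts and hardware with hers and with the manuscript run.

Then run the whole analysis over 50 to 100 seeds chosen beforehand, with states ordered consistently, and report every seed's accuracy, chance level and p-value. One reasonable overall test compares mean accuracy across seeds against at least 1,000 label permutations that respect the participant structure, using the same shuffles for every seed. With balanced classes, shuffled accuracy should average near 50%. If it is much higher, look for leakage, such as scaling conditions separately. As a labelled sensitivity analysis, fit shared states to pooled trials within each training fold.

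Please do not simply fix the seed that gives 53.8%. Both figures may be ordinary draws from an unstable procedure, in which case the classification claim must be reported as fragile or withdrawn. Tell the editor now that the dwell times reproduce, that you are investigating the fitting step, and that she will receive a corrected container and stability analysis by the deadline.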